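Can waiting longer make an effect look smaller? My reading on oily drug formulations says so. In a simulated gut, the drug held in the watery phase can collapse within five minutes of adding enzyme, possibly because the fluid is temporarily overwhelmed by digestion products. An hour later, much of it may be back.

Yeast silencing gives me another example. Silenced DNA initially resists transcription by a newly induced polymerase very well, but leaks with time, perhaps as the enzyme catches occasional openings. Long induction makes protected and unprotected strains look much alike.

I see no common chemistry, only a contrast that wears away while the experiment runs on.

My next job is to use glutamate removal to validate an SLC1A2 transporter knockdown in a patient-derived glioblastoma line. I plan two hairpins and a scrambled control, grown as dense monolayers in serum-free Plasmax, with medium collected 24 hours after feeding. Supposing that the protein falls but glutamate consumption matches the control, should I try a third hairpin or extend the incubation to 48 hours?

Either choice leaves me with one distant endpoint. My feed corresponds to adding the enzyme, and my knockdown to the silenced strain, held back but able to close the gap. Such monolayers can consume the available glutamate, about 100 µM, in around three hours and sit near zero for the remaining 21. Even at a quarter of that speed they would finish overnight. I'd be measuring the ration, and might discard a working hairpin. Forty-eight hours wouldn't help.

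The parallels can be rescued with a well-timed early sample, but I need a rate, which takes several. Since other groups' results are inconsistent, I also need to establish whether my line empties its medium at all.

I'll keep both hairpins and sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, with cell-free controls. I'll fit only the corrected early linear fall, confirm that dropping its last point barely moves the slope, and compare rates per mg of protein.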